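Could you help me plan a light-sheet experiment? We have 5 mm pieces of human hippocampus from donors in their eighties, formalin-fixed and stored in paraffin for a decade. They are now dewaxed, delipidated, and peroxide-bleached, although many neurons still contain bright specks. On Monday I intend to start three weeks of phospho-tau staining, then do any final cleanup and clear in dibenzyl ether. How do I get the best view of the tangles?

Going straight ahead could give you lipofuscin that passes for tau, and removing it with copper during that final cleanup could hide faint tangles. Thin sections tolerate a late quench, but cleared blocks lose specific signal along with background, and washing may not bring it back.

Move the cleanup ahead of Monday's antibodies.

1. Rinse out the peroxide with two one-hour PBS washes.
2. Shake the pieces gently for three hours, in darkness at room temperature, in 10 mM copper sulfate made up in 50 mM ammonium acetate, pH 5.
3. Repeat the two washes, then wash overnight.
4. Permeabilize, block, stain at 37°C, and clear as intended. The pigment should remain dim throughout.

Labs have had mixed outcomes, and the cost of late treatment has not been quantified, so run a pilot before committing every donor. Take neighboring pieces through with and without copper, including no-primary controls. At fixed settings, record background and background-subtracted tau signal at the surface and center. Proceed if the specks fade and the tangles hold.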